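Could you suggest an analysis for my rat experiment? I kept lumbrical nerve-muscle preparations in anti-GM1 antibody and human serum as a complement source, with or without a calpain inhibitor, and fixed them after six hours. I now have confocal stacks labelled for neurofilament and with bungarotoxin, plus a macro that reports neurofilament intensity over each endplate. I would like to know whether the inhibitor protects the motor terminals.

Make branch continuity your main readout. This early, damaged neurofilament can break up yet stay brightly stained, so your macro could miss real protection. The evidence is limited to mouse diaphragm, so first compare injured and uninjured lumbricals and fix your criteria.

Choose at least 100 endplates per rat on bungarotoxin alone. With treatment concealed, step through each stack and call the terminal normal (continuous branches), fragmented (disconnected pieces) or absent. Compare treatments on 100 × normal / all scored terminals, with rats as replicates. Fragmented terminals count as injured, however bright.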